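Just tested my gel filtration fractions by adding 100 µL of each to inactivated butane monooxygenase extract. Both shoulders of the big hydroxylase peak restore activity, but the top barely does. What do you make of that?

Most likely you're overdosing the assay at the peak top. Equal volumes deliver far more hydroxylase there, and an excess can tie up the extract's limited coupling protein and reductase, leaving few complete, working complexes.

Dilute the top fraction 2-, 5- and 10-fold in column buffer and assay 100 µL of each beside a shoulder fraction. If it works as well as the shoulder at matched protein concentration, pool the whole peak and assay by protein amount from now on.

If it stays weak, mix some with an active shoulder and run a gel across the peak. Suppression at a modest total dose suggests a co-eluting inhibitor or inactive hydroxylase competing for partners. Extra bands would favour the former, and low iron the latter. Keep the fractions separate until you know.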